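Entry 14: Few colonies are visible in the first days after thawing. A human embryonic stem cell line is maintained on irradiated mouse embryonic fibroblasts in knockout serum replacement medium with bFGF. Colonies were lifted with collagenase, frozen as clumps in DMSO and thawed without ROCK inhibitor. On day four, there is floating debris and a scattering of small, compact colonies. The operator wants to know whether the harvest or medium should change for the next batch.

Sparse early wells arise because freezing kills many cells and the surviving fragments need time to regrow. On human mesenchymal feeders without added bFGF, clump freezing can itself cost colonies: Accutase single cells can yield more, and adding bFGF suppresses their recovery. This line grows on mouse fibroblasts, however, so that exception gives no reason to change. Continue freezing clumps, since isolated cells survive poorly without ROCK inhibitor, and keep bFGF to prevent differentiation. Pipette gently, feed daily and judge recovery at about two weeks.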